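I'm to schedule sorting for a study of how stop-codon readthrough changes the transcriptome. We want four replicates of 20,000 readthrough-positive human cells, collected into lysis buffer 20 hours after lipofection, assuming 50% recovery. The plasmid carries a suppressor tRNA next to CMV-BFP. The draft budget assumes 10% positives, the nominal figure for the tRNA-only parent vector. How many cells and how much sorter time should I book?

That percentage is borrowed from a construct in which the gene had no active neighbour. Yields needn't carry over once another transcription unit shares the DNA, whichever polymerase reads it. Altered nuclear location is one suggested reason.

Here the newcomer is a strong Pol II cassette, which can push the fraction with Pol III-dependent readthrough down severalfold, below 2% at 20 hours, tandem or convergent. Normal BFP counts and bright responders would give me no warning of undersized samples.

The draft implies 400,000 cells per replicate. With a tenfold planning margin, I need 20,000 divided by (0.01 × 0.5), or four million each and sixteen million altogether. I'll provisionally book ten times the running time. Meanwhile I'll pilot the parent, the combined plasmid, and the parent with a separate BFP plasmid at equal copies, then fix the booking from our chosen format's positive percentage among all live cells.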